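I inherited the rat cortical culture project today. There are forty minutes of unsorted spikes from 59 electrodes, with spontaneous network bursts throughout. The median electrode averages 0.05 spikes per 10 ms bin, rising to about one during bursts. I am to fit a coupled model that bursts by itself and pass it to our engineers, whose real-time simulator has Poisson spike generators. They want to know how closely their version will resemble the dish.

I'll fit with negative-binomial counts, so the main question is what their generators would change. My first guess is that less noise means fewer ignitions, but the arithmetic points elsewhere.

The shape r belongs near the boundary between quiet and bursting counts. Five times 0.05 gives r = 0.25. Variance relative to Poisson is 1 + λ/r, which is just 1.2 at λ = 0.05 but 5 at λ = 1. Nearly all the extra noise is inside bursts. There, saturation blunts the big counts, while strings of empty bins can break the self-excitation. The noise looks like a way out of a burst.

With my parameters and their sampler, I should therefore expect bursts that still come often and go on too long. Sparse bursting is what I'd expect if I refitted under a Poisson likelihood, since those couplings apparently fail to hold the high state. Neither shortcut is likely to resemble the dish.

With r fixed, I'll fit λ = λmax/(1 + exp(−H))^γ, leaving λmax and γ free, because an exponential probably won't burst. H will be the bias plus filtered spikes, less adaptation. In place of self-history filters, each count S will feed variables obeying c ← c(1 − dt/τ) + S·dt/τ, with about five fitted timescales and gains common to all electrodes. That gives recovery after bursts, though I can't assume it ends them unaided.

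Next I'll let the model run on its own output and check durations, sizes, intervals and activation order against the recording. One-step accuracy could flatter a model that never bursts.

My essential request to the engineers is a fresh g from Gamma(shape 0.25, scale 4) for every electrode in every bin, with gλ passed to their generator. That restores my distribution exactly. If they can't add it, I'll simulate both versions and send the measured differences. The evidence is too thin for me to promise any particular lengthening.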